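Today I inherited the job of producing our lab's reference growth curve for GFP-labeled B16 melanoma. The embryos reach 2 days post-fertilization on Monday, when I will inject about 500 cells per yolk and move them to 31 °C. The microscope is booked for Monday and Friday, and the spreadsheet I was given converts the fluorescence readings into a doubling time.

I need the microscope on Tuesday, Wednesday, and Thursday too. B16 burden can be up by about 70% on Thursday and then tumble overnight, as the fish go from 5 to 6 days old. The spreadsheet would read that loss as slow division. Dexamethasone prevents the tumble, which makes host immunity a likelier cause than cool water or a shrinking yolk, though the mechanism is unsettled.

Our fish may behave differently, because yolk results do not agree from lab to lab. I might see continued growth, a level trace, or steady decline. Half the pilot larvae will therefore receive the same cells in the perivitelline space, so I can tell whether the site is holding them back.

Each day I will sum area × mean brightness over all foci, after verifying that it tracks cell number proportionally. If there is a turning point, I will fix that day for the main runs and replace doubling time with peak/Monday and Friday/peak. Otherwise, I will report Friday/Monday. If I see a decline, I will test tolerated dexamethasone against vehicle.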